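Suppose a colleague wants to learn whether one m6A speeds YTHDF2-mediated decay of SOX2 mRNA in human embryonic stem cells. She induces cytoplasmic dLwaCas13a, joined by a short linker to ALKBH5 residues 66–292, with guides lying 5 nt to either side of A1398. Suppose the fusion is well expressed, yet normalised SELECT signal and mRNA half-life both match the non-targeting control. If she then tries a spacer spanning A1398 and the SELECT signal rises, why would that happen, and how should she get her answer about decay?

Her first design is understandable, because ALKBH5 prefers single-stranded RNA and an offset guide leaves the site unpaired. With this editor at this site, however, covering guides lower methylation where flanking guides fail. Her unchanged half-life therefore says nothing about the mark's role, since she had no evidence of removing it.

The reason is only partly known. The loss of methylation requires catalysis, so covering the base is not enough by itself. Flanking guides may fail because the isolated domain has little nonspecific grip on RNA, or they may simply bind poorly. She would need RIP-qPCR showing that they bind before claiming a narrow editing window.

I would have her rebuild the experiment in this order.

1. Use two spacers that cover A1398, since the best position within a spacer isn't established. A reasonable first one is 28 nt long and complementary to −14 through +13, with the adenosine at 0.
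2. Keep the cytoplasmic editor. A nuclear version can demethylate the same site without raising the transcript's abundance, and can instead shift the mRNA towards the nucleus and lower protein levels.
3. Induce with doxycycline for 48 hours, run SELECT, and normalise to SOX2 abundance. More product means less methylation, but the percentage increase is not the fraction removed, and she should not assume complete removal.
4. Include uninduced cells, a non-targeting guide, and the chosen guide with the inactive H204A fusion. If H204A gives the same change, she cannot attribute it to demethylation.
5. Repeat the decay time course with the better covering guide and those controls. To connect any stabilisation to YTHDF2, check whether its binding to the transcript falls.

She should set aside the flanking-guide half-lives and judge the mark's effect on decay only in cells where a covering guide has demonstrably lowered methylation.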